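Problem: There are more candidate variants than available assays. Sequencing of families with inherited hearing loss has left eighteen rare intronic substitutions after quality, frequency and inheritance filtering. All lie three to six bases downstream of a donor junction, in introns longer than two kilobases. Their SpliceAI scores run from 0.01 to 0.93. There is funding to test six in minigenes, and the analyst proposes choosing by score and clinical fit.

The proposal is sound. Ranking by SpliceAI causes particular trouble when candidates may disrupt branchpoints, which mostly lie about 15–40 bases upstream of an acceptor. Such variants can score low or zero, and they need their own selection by map overlap, together with a search for new acceptor dinucleotides downstream of the branchpoint. These eighteen variants, however, sit within donor sites at the opposite end of long introns. Branchpoint annotation would add nothing, and donor disruption is something general predictors handle comparatively well.

Proceed in the usual way.

1. Confirm that the scores use the correct genome build and a transcript relevant to the inner ear, since the consequence depends on which exons are used.

2. Rank the variants by their maximum SpliceAI delta score. Read the individual donor loss and donor gain values too, because a nearby gain suggests that a cryptic site may take over.

3. Weigh that order against segregation and phenotype. For a recessive gene, check whether the variant is homozygous or has a plausible partner on the other allele.

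4. Choose the six best supported variants. Record the others as untested, since a low score does not establish that a variant is benign.

5. Build matched reference and variant constructs containing the affected exon and enough flanking intron to include any predicted cryptic donor. Confirm that the reference construct splices correctly.

6. Design the RT-PCR to detect exon skipping, cryptic donor use and intron retention, and sequence the products to establish their identity.

7. Interpret any change in light of the reading frame, the amount of normal transcript remaining and the gene's disease mechanism. Abnormal splicing in a reporter contributes evidence but does not by itself prove pathogenicity.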